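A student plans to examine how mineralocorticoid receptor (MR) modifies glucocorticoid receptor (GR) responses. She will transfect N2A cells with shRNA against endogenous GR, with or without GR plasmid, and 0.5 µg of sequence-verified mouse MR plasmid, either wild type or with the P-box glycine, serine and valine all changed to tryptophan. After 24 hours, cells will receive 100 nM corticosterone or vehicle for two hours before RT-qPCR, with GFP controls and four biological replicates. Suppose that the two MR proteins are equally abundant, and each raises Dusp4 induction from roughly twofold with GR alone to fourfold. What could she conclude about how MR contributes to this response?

The signal starts with corticosterone, which at 100 nM will activate both receptors. MR could therefore induce Dusp4 by itself, or work with endogenous GR left behind after only 24 hours of knockdown. Her wells without GR plasmid address this: if MR gives little induction there, neither route explains the increase. Residual GR is also common to both MR versions, so it would not conceal a need for MR's DNA binding.

Once in the nucleus, MR can go to DNA or to other proteins. Could the overexpressed mutant still bind response elements? To match wild type that way, it would have to retain enough affinity to fill the relevant sites. The P-box belongs to the recognition helix that fits into the major groove, and three tryptophans in place of small residues both remove a base contact and obstruct that fit. Overexpression might compensate for a mild substitution, but is very unlikely to rescue this one, and the mutant is no more abundant than wild type.

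From there, Dusp4 RNA is made, processed and partly degraded before she extracts it. Losses during extraction and reverse transcription should be similar across conditions and largely cancel on normalization. The final ratio does depend on the vehicle value, so she should check in her existing data that MR has raised the induced level and has not simply halved the baseline. Two hours favors a primary transcriptional response, although RNA abundance alone cannot exclude slower decay.

She can reasonably conclude that MR roughly doubles GR-driven Dusp4 induction in these cells without needing its own sequence-specific DNA binding, with the wells lacking GR plasmid establishing the dependence on GR. That fits MR acting through protein contacts, such as tethering to DNA-bound GR. Showing tethering specifically would take evidence that the mutant is recruited to Dusp4 in a GR-dependent way.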